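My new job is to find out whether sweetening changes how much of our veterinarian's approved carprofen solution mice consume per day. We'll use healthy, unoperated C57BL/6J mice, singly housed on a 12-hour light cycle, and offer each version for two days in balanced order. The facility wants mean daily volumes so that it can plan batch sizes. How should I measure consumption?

The easy measure is a 24-hour total, and totals conceal timing. That matters when uneven intake meets rapid clearance and someone needs constant protection. Meloxicam is the warning: with nocturnal drinking and a 2.3-hour half-life, mice on target for the day still dip below estimated therapeutic levels in daylight. Five days at 20 mg/kg/day can injure their guts too, hitting females hardest.

My mice will also drink mainly at night, and their drug levels may fluctuate. But none needs pain relief, and the total is itself the answer requested. I'll weigh bottles at the same hour daily, subtract losses from an empty-cage bottle, and report millilitres per day.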